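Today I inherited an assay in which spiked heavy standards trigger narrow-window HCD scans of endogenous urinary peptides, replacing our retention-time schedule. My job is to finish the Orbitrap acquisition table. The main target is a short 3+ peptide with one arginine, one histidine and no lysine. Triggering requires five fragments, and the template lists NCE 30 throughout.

I count two residues among Arg, Lys and His against three charges, so a spare proton probably makes this ion fragile. My first guess is the mid-teens, half the template value and perhaps ten below the 2+ optimum. The five-fragment trigger gives me no reason to choose the twenties, since several specific fragments can already be strong lower down. The gap is only loosely supported, and instruments differ. I will sweep the standard from 4 to 42 at each charge and enter whichever energy makes the fifth strongest fragment most intense.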